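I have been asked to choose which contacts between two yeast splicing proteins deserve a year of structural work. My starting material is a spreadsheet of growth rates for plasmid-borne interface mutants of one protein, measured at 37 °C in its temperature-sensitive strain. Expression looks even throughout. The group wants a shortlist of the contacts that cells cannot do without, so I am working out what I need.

Normally I would shortlist the slowest growers, but that could select dispensable contacts. Leftover heat-inactivated protein may crowd weak binders off the partner, understating their function at 37 °C however even the expression. If our protein self-associates, leftover subunits could also cover for faulty mutants, making me overlook essential contacts.

I will therefore shuffle every construct into a deletion strain, verify by blot that only the mutant remains, and rank growth there at 37 °C. Published experience is inconsistent, so I will compare that ranking with the spreadsheet to learn whether ours was distorted.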